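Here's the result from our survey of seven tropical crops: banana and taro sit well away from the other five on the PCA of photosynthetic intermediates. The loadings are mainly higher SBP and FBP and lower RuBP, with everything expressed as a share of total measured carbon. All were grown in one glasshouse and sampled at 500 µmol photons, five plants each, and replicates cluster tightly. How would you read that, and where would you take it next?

My working interpretation is that banana and taro restrict RuBP regeneration more at SBPase and FBPase, relative to their Rubisco capacity. Both substrates accumulating while RuBP falls fits that well, although pool sizes alone don't establish control of flux.

First, check that the pattern survives a different normalisation, since one large pool can shift every other share. Repeat the PCA on centred log ratios, inspect amounts per leaf area, and compare SBP/S7P, FBP/F6P and RuBP/3PGA, remembering that FBP and F6P also occur in the cytosol. If any of the other crops are C4, rerun it without them.

Also recalculate the shares and PCA without SBP. In some crops, including cassava and maize, much of its signal is an inactive pool or an indistinguishable compound, which standards can't reveal. Banana and taro may be unaffected, but before blaming SBPase, give them and the comparators 13CO2 for up to an hour. If SBP labelling plateaus well below that of S7P, recalculate SBP/S7P using only the amounts that label.

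The main alternative is that the same light put the species in different physiological states. At 500 µmol they may differ in enzyme activation, intercellular CO2 and closeness to saturation. I'd run light response and A/Ci curves next, then sample banana, taro and two comparators at limiting and saturating light. If the profiles converge at comparable saturation, the difference mainly reflects operating point. If they stay apart, measure initial and fully activated SBPase, FBPase and Rubisco activities to distinguish less enzyme from less activation.

Include one recovery test, because tight replicates don't exclude a consistent species bias. Banana phenolics and taro mucilage can both complicate extraction, so spike RuBP, SBP and FBP onto frozen powder, and extract each species mixed with a comparator to see whether the amounts add up. Quench under full illumination, since even brief shading while handling those big leaves lowers RuBP.

If it holds, ask whether ancestry or ecology explains it. Both are fairly shade-tolerant monocots, so adding ginger, rice and a shade-tolerant dicot such as cacao would begin to separate the two. Cacao joining them would favour shade adaptation, whereas rice joining would favour ancestry. Rice is also a useful reference, since Calvin cycle profiles vary substantially even among C3 species.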